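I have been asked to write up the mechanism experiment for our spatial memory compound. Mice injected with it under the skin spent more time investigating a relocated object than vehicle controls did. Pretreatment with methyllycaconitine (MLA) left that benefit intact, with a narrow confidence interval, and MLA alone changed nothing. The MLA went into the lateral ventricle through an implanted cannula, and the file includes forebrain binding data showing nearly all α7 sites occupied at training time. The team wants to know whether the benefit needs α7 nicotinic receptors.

Did the antagonist reach its target? I would doubt it after systemic injection, where even 10 mg/kg may occupy only a sixth of mouse brain α7 receptors. Reports on that differ, so I would measure occupancy before trusting a failure to block.

These mice received MLA directly into the ventricle, however, and the binding data confirm coverage. Poor entry from the blood cannot explain the result, and I have no reason to change blockers. I will run the usual compound-by-antagonist analysis and report that the surviving benefit argues against a requirement for brain α7.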